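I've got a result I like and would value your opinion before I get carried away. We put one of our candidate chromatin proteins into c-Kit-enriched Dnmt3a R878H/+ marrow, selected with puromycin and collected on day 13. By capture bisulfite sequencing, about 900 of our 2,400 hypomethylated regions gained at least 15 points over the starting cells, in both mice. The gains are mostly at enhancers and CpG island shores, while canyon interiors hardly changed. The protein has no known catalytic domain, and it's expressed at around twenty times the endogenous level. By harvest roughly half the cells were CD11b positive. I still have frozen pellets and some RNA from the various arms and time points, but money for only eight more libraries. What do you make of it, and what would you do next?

I wouldn't call it rescue yet, because culture alone could give this gain over the starting cells. R878H/+ cells retain some DNMT3A activity and tend to partly remethylate over two weeks even with empty vector, probably because cytokine culture keeps DNMT3A high. Selection and myeloid differentiation can also change methylation, particularly at enhancers and shores, and all of this would happen in both mice. You need to know how much the protein adds over empty vector on the same day.

1. Assuming you have the pellets, spend four libraries on day 13 puromycin-selected empty-vector cells, two from these mice and two from wild type. Use the same capture panel. These show what your culture does alone and which regions still have a deficit. If there's no matched vector arm, repeat the culture before sequencing anything.

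2. Meanwhile, use the RNA. Run qPCR for Kit, Itgam, Mpo and Ltf across the arms to see whether the candidate shifts differentiation. Include Dnmt3a and Dnmt3b, since inducing either would offer an indirect explanation.

3. Compare candidate with vector within each mouse across all 2,400 regions, since choosing the 900 winners inflates the effect. Check other captured regions for indiscriminate gains. Rescue should move methylation towards cultured wild type, so report it as (candidate minus vector) / (wild type minus vector).

4. If the effect survives, use the last four libraries on candidate and vector in two new mice, sorted for c-Kit-positive, CD11b-negative cells. That tests cell composition and adds replication. If vector alone reproduces the gains, save the money for another candidate.

The lack of a catalytic domain doesn't worry me, as the protein could recruit or stimulate the remaining DNMT3A, much as DNMT3L does. Unchanged canyon interiors fit either explanation, because they generally resist methylation.

Twentyfold overexpression shows what the protein can do, but says less about its normal role. Later, try a weaker promoter and test dependence on DNMT3A in null cells. A panel of about ten amplicons, including some unresponsive regions, would make both experiments affordable.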